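Lectin sorting is meant to find bacteria that a sugar-binding protein recognizes. Analysts often delete species undetected before the sort. Because sorting concentrates rare cells, that tidy step can erase some of the very binders being sought.

Genome modelling aims to place chromosomes using their contact frequencies. Deleting infrequent contacts misplaces them, because those contacts are numerous enough to matter together. Either way, a fixed threshold removes an entire category of real observations. We ask users to keep this in mind with requests like the following.

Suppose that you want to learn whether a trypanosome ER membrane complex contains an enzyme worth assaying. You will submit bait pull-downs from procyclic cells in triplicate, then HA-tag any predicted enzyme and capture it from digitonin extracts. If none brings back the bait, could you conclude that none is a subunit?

Here too, candidates would be dismissed without a second kind of evidence. An enzyme that precipitates only with the bait as handle is your rare binder or infrequent contact, and you might abandon a real component. True subunits can behave this way, although labs' findings conflict and your complex needs its own check.

We recommend deciding primarily by native PAGE. Bring tagged membranes and an untagged control, as anti-HA can stain a nonspecific band around 720 kDa. Repeatable co-migration with the bait and one specific pull-down direction suffice. Should the native band be missing, request a downward detergent titration before retagging or exclusion, since extraction may have removed just that subunit.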